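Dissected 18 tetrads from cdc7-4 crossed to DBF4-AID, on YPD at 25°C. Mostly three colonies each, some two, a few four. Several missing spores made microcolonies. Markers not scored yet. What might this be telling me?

The double mutant is probably dead or very sick. Unlinked synthetic lethals give three, two and four survivors in a 4:1:1 ratio, which fits. Dbf4 activates Cdc7, and the tag may weaken it enough to kill cdc7-4 without auxin. Microcolonies suggest the spores germinated and divided before failing.

- Score the tag marker and growth at 37°C, then infer the missing genotypes. Doubles should be absent, and complete tetrads all parental. If deaths ignore genotype, cross each parent to wild type.
- Examine the microcolonies for large-budded cells, consistent with failed replication.
- Score OsTIR1 if present. If only doubles carrying it die, basal degradation is responsible, so use GAL-OsTIR1 or OsTIR1(F74G) with 5-Ph-IAA.

To recover doubles, dissect at 20 to 23°C, or cover the diploid with a URA3 DBF4 plasmid and test dependence on 5-FOA.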